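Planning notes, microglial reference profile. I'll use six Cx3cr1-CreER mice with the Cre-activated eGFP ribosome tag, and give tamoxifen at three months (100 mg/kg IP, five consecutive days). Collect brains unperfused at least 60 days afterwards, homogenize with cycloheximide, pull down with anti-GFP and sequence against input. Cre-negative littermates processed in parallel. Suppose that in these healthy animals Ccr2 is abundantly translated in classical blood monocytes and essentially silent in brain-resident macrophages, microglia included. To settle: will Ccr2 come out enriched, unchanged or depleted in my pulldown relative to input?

Ccr2 will come out depleted relative to input.

Enrichment depends on whether the cells making a transcript carry the tag at collection. Tamoxifen will switch it on in microglia and other long-lived Cx3cr1-positive macrophages, including perivascular and meningeal cells. These persist or renew locally, so they stay tagged, but they contribute essentially no Ccr2.

Monocytes also express Cx3cr1, and some will recombine during dosing. Could they carry Ccr2 into the pulldown, given that the brains are unperfused? They would have to be still tagged two months later. Classical monocytes circulate for roughly a day or so, their committed precursors are also short-lived, and the stem cells that replace them do not appreciably express Cx3cr1. Sixty days covers many rounds of replacement, even allowing for tamoxifen to clear. Any tamoxifen-independent recombination has little time to accumulate in such short-lived cells. The monocytes trapped in the vessels will therefore be almost entirely untagged.

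Skipping perfusion thus adds Ccr2 to the input, while the pulldown receives little beyond nonspecific carryover. That pushes the ratio towards depletion.

Expect modest Ccr2 counts in the input, because monocytes supply a tiny share of brain RNA, and counts at or near background in the pulldown. The direction should be clear, although the exact fold change will be noisy. The Cre-negative pulldowns will show how much sticks to the beads without a tag. In the same comparison, P2ry12, Tmem119 and Hexb should be strongly enriched, while neuronal and astrocytic transcripts such as Snap25 and Aldh1l1 should be depleted.

Keep the 60-day wait and the unperfused collection as planned, and record Ccr2 as an expected negative marker for this reference profile.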